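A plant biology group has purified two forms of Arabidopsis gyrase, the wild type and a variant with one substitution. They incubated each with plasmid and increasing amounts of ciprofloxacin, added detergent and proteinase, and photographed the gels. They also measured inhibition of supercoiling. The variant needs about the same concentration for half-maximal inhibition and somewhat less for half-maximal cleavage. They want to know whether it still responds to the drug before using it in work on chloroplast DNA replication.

The usual approach compares half-maximal concentrations for inhibition (IC50) and cleavage (CC50), but neither says how much DNA is broken. To see why, consider how the linear band arises.

Let B be the percentage of input plasmid made linear without drug, and P the percentage when the drug's effect is saturated. At concentration c, suppose a fraction θ of the enzyme-DNA complexes carries drug. In a simple model, the two populations add:

cleavage = B(1 − θ) + Pθ = B + (P − B)θ.

Approximate θ by a Hill curve with slope h, and write A for P − B:

cleavage = B + A × c^h / (CC50^h + c^h).

At c = CC50, the drug adds A/2, however tiny A may be. Dividing the net signal by its maximum cancels A altogether. IC50 cannot recover it, because a drug can stall catalysis while trapping few breaks. A resistant variant can therefore have a normal IC50 and a lower CC50.

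The procedure follows from the need to measure A.

1. Confirm drug-free activity, since a poor preparation also cleaves little. Titrate both enzymes to saturation with matched enzyme and DNA concentrations.
2. Express linear plasmid as a percentage of input DNA.
3. Fit the equation using each enzyme's own B, which can reach 10–15%.
4. Calculate A(variant)/A(wild type), with uncertainty from replicates. Distrust CC50 if the curve is nearly flat.
5. Call the variant sensitive only if plateau and potency are both preserved. A markedly lower A or higher CC50 supports biochemical resistance. A loss of about fivefold or more is a rough guide, with no validated cutoff, so report smaller losses as partial responses.

The algebra is general, but the experimental evidence comes from a few bacterial enzymes. Check the call in otherwise identical plant cells, remembering that a second sensitive target could mask resistance.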